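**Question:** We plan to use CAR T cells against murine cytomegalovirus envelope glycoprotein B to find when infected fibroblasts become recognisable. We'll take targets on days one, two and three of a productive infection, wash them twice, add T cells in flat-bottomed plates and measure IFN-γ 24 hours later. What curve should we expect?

**Best answer:** You're assigning one total to one source while a second source grows alongside it. A detector that responds to both will credit your favourite with too much. Yeast biologists meet this when staining a DNA-binding protein to measure the trimming of broken DNA: it also forms unexplained clumps, so whole-nucleus brightness should overstate trimming.

Your second source is newly released virus, which carries glycoprotein B and keeps appearing after the wash. I'd expect a rising curve, but it could make the cells seem recognisable earlier, or more strongly, than they are.

Free virions can activate this kind of CAR by themselves. Give 50,000 T cells purified virions at zero and 0.5–8 infectious units per cell for 24 hours, without fibroblasts. A response absent from irrelevant-CAR and non-transduced cells indicates virion recognition. Then date cell recognition separately. On each day, stain unpermeabilised targets for surface antigen and measure lysis against non-transduced controls, and report the first day on which both are positive.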